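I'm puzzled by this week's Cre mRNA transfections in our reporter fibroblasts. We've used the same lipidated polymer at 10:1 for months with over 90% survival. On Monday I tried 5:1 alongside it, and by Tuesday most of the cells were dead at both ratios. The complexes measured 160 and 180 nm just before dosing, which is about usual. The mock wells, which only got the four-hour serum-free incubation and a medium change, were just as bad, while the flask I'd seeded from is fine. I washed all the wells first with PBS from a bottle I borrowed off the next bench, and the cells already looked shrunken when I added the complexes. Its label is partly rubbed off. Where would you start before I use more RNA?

I'd start with the borrowed PBS. My best bet is that it's a 10× stock, which would shrink cells within minutes and could easily kill them. They looked wrong before the complexes went on, and the mocks died too, so there's little reason to blame the polymer or RNA.

The possibilities, in order, are:

1. The PBS was concentrated or wrongly made. Ask its owner, then compare its conductivity or osmolality with known 1× PBS, which should read roughly 15 mS/cm and 280 to 300 mOsm/kg. If it matches only after a tenfold dilution, you have your answer. Check the pH too, and replace it whatever you find, since you can't be sure what's in it.
2. The wells dried during washing. This tends to hit the first wells aspirated hardest. Handle a few at a time and refill immediately.
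3. The serum-free medium was faulty. This fits the early shrinkage less well, but is worth testing if the bottle was new or its colour looks off.

You can separate these with one spare plate and no RNA. Set up duplicate wells that are untouched, washed with borrowed PBS, washed with trusted 1× PBS, or given only the four-hour serum-free incubation. Return the washed wells straight to complete medium. Look during the wash and ten minutes later, then check survival the next morning. Rapid shrinkage with only the borrowed bottle settles it. If everything survives, run a full mock with trusted PBS, since the damage may have come from Monday's handling.

Once the mock is healthy, reseed from your good flask and repeat both ratios with fresh complexes, as Monday told you nothing about 5:1. You can also skip PBS and rinse with warm serum-free medium, which is gentler. Don't try to salvage a Cre readout from the survivors, and let your neighbour know about the bottle before it reaches anyone else's cells.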